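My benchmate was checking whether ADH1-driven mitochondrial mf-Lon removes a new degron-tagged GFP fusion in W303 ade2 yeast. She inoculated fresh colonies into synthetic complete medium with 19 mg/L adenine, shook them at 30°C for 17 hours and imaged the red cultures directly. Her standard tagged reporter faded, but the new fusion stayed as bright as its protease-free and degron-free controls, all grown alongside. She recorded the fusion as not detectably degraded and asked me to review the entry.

Her reading is sound. A negative result with this protease can mislead when ade2 cells still have adenine, as they do in supplemented medium or during exponential growth. Degradation only becomes apparent after the supply dwindles and growth slows, so a usable construct can appear to fail.

Her cultures had passed that point. They spent 17 hours in medium with 19 mg/L adenine and went straight to the microscope. Their colour indicates that the adenine was depleted, and the fading of the standard reporter shows that these conditions supported degradation. Repeating the work with a low-adenine shift is unnecessary.

She can finish the analysis in the normal way, by subtracting background, measuring mitochondrial GFP per cell and dividing the mean by that of the matched protease-free strain. A ratio close to one supports her entry. The conclusion applies to this fusion under these conditions, and it does not explain why the protein persists. I would sign off the record and move on to routine construct checks, starting with the degron's reading frame and whether the tagged end reaches the matrix.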